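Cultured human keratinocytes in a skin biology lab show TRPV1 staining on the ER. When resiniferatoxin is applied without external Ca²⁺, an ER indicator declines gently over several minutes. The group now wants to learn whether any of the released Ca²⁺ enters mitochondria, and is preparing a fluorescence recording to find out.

Net ER release equals leak minus SERCA reuptake, and mitochondria capture only part of it. Free matrix Ca²⁺, C, should therefore stay near its resting 0.1 µM.

A sensor reports its occupancy, Cⁿ/(Kdⁿ + Cⁿ), where n is the Hill coefficient. For illustration, let n = 1 and let C rise from 0.10 to 0.12 µM. The ratiometric 4mtD3cpv (Kd about 0.6 µM) gains roughly 0.024 in occupancy, while mito-R-GECO1 (about 0.14 µM) gains 0.045. The visible change also scales with dynamic range, which further favors R-GECO1. ATP moves C much further, so detecting ATP does not establish that a probe can detect a leak.

It follows that the group should use mito-R-GECO1 and compare background-subtracted (F − F₀)/F₀ with vehicle, where F₀ is baseline fluorescence. They should titrate resiniferatoxin toward 10 µM and image during addition, because by 30 minutes ER–mitochondria contacts can loosen and matrix Ca²⁺ can fall.

Published constants vary and keratinocytes may behave differently, so they should recalculate with each probe's own n and exclude brightening from matrix alkalinization.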